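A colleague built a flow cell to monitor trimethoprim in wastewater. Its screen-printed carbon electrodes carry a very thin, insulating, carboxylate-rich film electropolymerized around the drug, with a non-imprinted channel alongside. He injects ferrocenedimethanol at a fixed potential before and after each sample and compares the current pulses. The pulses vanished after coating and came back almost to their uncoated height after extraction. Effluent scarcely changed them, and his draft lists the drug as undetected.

Reporting a negative here could mistake an unresponsive sensor for clean water. In a flow cell, just as in voltammetry, captured drug lowers the current only when the film limits the probe's reaction. Extraction can thin and open a coating until ferrocenedimethanol hardly notices it. The vanished pulses after coating offer no assurance about the emptied film.

He should try ferricyanide on fresh electrodes, setting a potential that reduces it. Its smaller signal at an anionic coating is acceptable because continued hindrance is what the measurement needs. For both channels he should record pulses when bare, coated, extracted (I₀) and exposed to a known standard (I), keeping flow and rinsing constant. I₀ should rise well above the coated value while remaining clearly below bare. Full recovery with ferricyanide too would raise suspicion of film damage.

The preference for ferricyanide has little evidence across polymers, so he should compare probes by S = (I₀ − I)/I₀ and its margin over the control channel. He can interpret effluent readings once blanks are stable and spikes are recovered.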